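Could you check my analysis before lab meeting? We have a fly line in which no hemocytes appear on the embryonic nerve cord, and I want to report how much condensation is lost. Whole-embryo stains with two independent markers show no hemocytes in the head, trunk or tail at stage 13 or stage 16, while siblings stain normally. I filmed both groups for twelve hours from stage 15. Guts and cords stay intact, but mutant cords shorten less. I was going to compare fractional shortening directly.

Go ahead with the direct comparison. A bare cord can mislead when the hemocytes are alive but stuck in the head, as happens with dominant-negative Rac. They then pile up collagen IV anteriorly, and the embryos develop damage that exaggerates the condensation defect. Your stains show that the head has no hemocytes either, both before and during condensation, so there is no stranded population to cause this.

For each embryo, subtract final cord length from initial length and divide by initial length. Use the same starting and ending ages in both groups. Average these values by genotype, divide the mutant mean by the sibling mean, and subtract that ratio from one. This gives the proportion of normal shortening lost. Show the individual embryos and a confidence interval, and mention that guts and cords remained intact.

Present the number as the shortening lost in embryos lacking hemocytes. These cells also clear corpses and do other jobs, so the number does not measure the contribution of collagen alone.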